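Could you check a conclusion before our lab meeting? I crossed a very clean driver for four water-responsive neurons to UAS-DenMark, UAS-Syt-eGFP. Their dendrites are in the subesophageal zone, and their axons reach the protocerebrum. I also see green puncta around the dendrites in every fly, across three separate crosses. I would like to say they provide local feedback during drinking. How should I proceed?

Hold the feedback claim until you have imaged the reporter alone. It can give green subesophageal staining with unrelated drivers, and repeating your clean cross would repeat that background. The evidence is thin, so check your stock. Cross it to Gal4-free flies and process both genotypes together with identical staining and imaging. Keep only puncta that track your cells' branches in single sections and stand clearly above the controls. At the meeting, propose subesophageal input and protocerebral output, and explain why the local puncta remain uninterpreted.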